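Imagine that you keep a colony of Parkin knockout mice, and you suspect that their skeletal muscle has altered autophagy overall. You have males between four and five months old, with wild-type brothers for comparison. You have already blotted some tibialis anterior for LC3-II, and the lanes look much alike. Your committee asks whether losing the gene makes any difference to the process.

Those lanes are like water levels in two sinks. Equal levels tell you little about how fast the taps run until you plug the drains. Our plug is colchicine, which disrupts the microtubules that help bring autophagosomes to lysosomes.

Here is the part to remember: test the plug in your own fed wild types first. Most of the time, colchicine lifts muscle LC3-II while the mice eat normally, and that can expose a genotype difference. But findings are mixed across laboratories, and nobody has established why. Your pilot also supplies the variance for a power calculation. Five animals a group will catch only something big.

Next, split each genotype between vehicle and colchicine at 0.4 milligrams per kilogram. Inject intraperitoneally on Monday morning, repeat at the same hour on Tuesday, and collect the muscle at that hour on Wednesday. Use this schedule for the pilot too.

Suppose your pilot shows nothing. Do you go up to 0.6? You do not, because that dose can kill your animals. You add a matching set of groups fasted during treatment, which opens the tap. You would also add them if induction were what interested you. Get explicit approval, because a two-day fast can strip away about twenty percent of body weight and reach humane endpoints. Leave the water, watch closely, and find the shortest fast that yields accumulation.

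Put both genotypes on the same blot, around 100 micrograms a lane, and normalize to your loading control. Average LC3-II with colchicine, less the average with vehicle, is your flux. Within each diet, test whether genotype interacts with colchicine.

Then choose your words carefully. If fed wild types never rose, tell the committee that basal flux is unresolved. If fasting revealed a difference, call it induced. Back it up by counting vesicles under the electron microscope and measuring LC3 transcripts, and don't lean on p62 alone, since fasting can push it upward.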